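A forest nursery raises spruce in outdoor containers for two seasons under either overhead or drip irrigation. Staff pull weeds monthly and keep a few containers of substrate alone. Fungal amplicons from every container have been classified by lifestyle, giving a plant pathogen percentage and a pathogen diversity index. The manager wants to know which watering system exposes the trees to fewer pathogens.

A quick comparison of percentages would count every plant pathogen as a threat to spruce, including any that live on mosses or liverworts left after weeding. The remedy follows from how the percentage is built.

Each plant in a container can shed its fungi into the substrate, and the database labels them regardless of host. If p(i) is taxon i's share of fungal reads, the guild share is P = Σp(i). Means add, so the difference between irrigation systems is ΔP = ΣΔp(i). Grouping the terms gives ΔP = ΔP(possible spruce pathogens) + ΔP(specialists on other plants). Only the first term concerns the trees, yet one abundant fungus in the second can outweigh or cancel it. The steps below separate them.

1. Establish which hosts were present. Score moss, liverwort and weed cover in all containers, using photographs if necessary.
2. Calculate each variant's and genus's contribution, Δp(i)/ΔP. Inspect the raw differences if ΔP is near zero. Test genera with negative binomial models and false discovery rate correction.
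3. Verify the main contributors' identities and hosts, sorting them into spruce pathogens, generalists and specialists on other plants. This matters most, because dominance alone is no reason to dismiss a fungus. Absence from substrate-only containers cannot identify a host, since trees also change shade and moisture.
4. Refit without the dominant taxon, and without specialists on other plants, reporting effects both ways. Do the same for diversity, which can rise merely because one abundant taxon declines.
5. Attribute an effect that disappears to the taxon removed. If its host is another plant, it gives no clear grounds for choosing a watering system. An effect that persists among spruce pathogens deserves follow-up.
6. Examine or sequence spruce and bryophyte tissues separately, and test whether the taxon follows bryophyte cover. Evidence for the moss explanation is thin and comes from grass pots, so it needs confirming here.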